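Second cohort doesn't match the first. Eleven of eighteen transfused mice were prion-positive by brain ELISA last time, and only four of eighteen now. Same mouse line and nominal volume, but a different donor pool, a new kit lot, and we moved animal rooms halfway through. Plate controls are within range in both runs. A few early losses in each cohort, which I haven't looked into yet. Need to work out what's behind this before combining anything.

The donor pool is my best bet, since blood infectivity is low and modest titre differences shift attack rates considerably. Chance remains possible (Fisher's p is about 0.04).

Check the early losses first, because mice that died too young to test positive shouldn't count as negatives. Confirm that follow-up times matched too.

Then rerun both cohorts blind on one kit lot, with a diluted positive brain on both lots if available, as kit controls can hide lost sensitivity. Check negatives by immunohistochemistry and spleen testing. If this is vCJD or BSE blood, include spinal cord sections and brain H&E, since infection can show only as cord deposits or as lesions without detectable abnormal PrP.

If the calls hold, compare donor disease stage, blood handling and volumes actually delivered. The move matters mainly if losses or earlier culls cluster around it. Report the cohorts separately, and combine them only with cohort as a factor.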